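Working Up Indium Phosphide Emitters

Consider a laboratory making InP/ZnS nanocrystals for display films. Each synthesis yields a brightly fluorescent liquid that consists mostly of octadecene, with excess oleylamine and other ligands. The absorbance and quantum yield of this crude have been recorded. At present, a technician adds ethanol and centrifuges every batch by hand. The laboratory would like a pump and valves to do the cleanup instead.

A flow process can use the oil itself to hold the particles. Under methanol, octadecene remains a separate liquid and coats hydrophobic glass, carrying the dots with it. Copying the ethanol recipe works poorly because precipitated dots, although easily spun down, do not cling to beads unaided.

Pack a column with nonporous, octadecyl-silanized glass beads of 70–110 μm. Measure the volume needed to flush out 99.5% of a dye pulse, and call it VE. Fill the bed with methanol, then feed crude and methanol together, keeping the glowing band within three quarters of the bed. Pass about 2 VE of methanol, followed by about 0.5 VE of ethanol. Ethanol extracts oil and ligands more strongly, so it comes late and must be cut short if dots emerge. Finally, collect the fluorescent fraction in hexane.

Expect purity comparable to one precipitation, with automation as the benefit. The procedure rests on one CdSe/ZnS formulation and is untested for InP. Before packing a column, shake crude with beads and methanol and confirm under ultraviolet light that the beads are coated.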